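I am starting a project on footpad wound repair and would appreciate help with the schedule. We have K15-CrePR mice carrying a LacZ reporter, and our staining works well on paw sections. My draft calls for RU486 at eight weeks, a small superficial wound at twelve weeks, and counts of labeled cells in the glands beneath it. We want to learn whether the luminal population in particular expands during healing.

K15 promoter activity seems to broaden as sweat glands mature, so dosing at eight weeks would mix myoepithelial cells into your counts. These cells last for months, and shortening the pulse is unlikely to exclude them.

Keep the wound at twelve weeks, but move daily RU486 to postnatal days 5–9. Not every lab finds this selective, so first stain unwounded day-22 paws for K8 and p63. You need clear luminal labeling above vehicle background, with virtually no labeled myoepithelial cells. Otherwise, lower the pup dose or validate another luminal driver.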